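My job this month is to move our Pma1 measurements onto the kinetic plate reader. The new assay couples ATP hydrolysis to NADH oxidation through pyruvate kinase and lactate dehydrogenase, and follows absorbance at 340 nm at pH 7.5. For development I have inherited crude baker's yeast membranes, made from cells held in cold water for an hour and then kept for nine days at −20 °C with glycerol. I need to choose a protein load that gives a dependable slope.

That hour in water, followed by the freezer, worries me. Glucose starvation costs around four fifths of Pma1 activity, and frozen storage costs about half even with glycerol. Together they may leave nothing detectable, whichever instrument I use. I could end up optimizing a vanadate-sensitive slope that comes entirely from oligomycin-sensitive background, and more protein would raise that too.

I'll choose the load using unstarved membranes prepared the same day. Each load gets replicate wells with no inhibitor, 400 µM vanadate or 40 µM oligomycin. One NADH is consumed per ATP, so I can convert slopes to rates and calculate:

Pma1 = (total − rate with vanadate) − (total − rate with oligomycin).

I must confirm that our strain has no oligomycin-resistant transporter variant, which would spoil the subtraction. Adding ADP will show whether the coupling enzymes keep up with each inhibitor present.

The inherited tubes get one pilot, and a corrected rate within scatter counts as undetectable. My loss estimates rest on narrow evidence, so I'll also freeze part of the new preparation and compare.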